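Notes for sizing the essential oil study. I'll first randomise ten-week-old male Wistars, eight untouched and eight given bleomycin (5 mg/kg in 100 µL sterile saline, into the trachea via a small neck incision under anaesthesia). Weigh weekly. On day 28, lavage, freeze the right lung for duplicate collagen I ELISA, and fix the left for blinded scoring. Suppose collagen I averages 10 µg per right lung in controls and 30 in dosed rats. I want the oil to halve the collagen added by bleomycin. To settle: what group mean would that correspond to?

The collagen added is 30 minus 10, or 20 µg per right lung, provided untouched rats supply the right baseline. Anaesthesia, incision and saline could contribute something themselves. However, 100 µL is small beside a tidal volume of roughly 2 mL and a lung capacity of roughly 10 mL. Saline is absorbed within hours, and procedural inflammation and weight loss generally resolve within days, well before day 28. Even a lasting 20% rise in baseline collagen, to 12 µg, would move the target by only 1 µg.

The assay scale also deserves a check. A rat lung contains milligrams of collagen, much of it cross-linked, so microgram ELISA readings represent an extractable, immunoreactive pool. That pool can serve as the endpoint if extraction is consistent and samples are diluted into the standard range, but it should not be reported as total collagen. Expressing it per whole right lung avoids distortion from oedema or increased lung weight.

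Halving the bleomycin-induced excess therefore corresponds to a group mean of about 20 µg per right lung. The study should be sized to detect a 10 µg difference, from 30 to 20, which is a one-third fall in the measured value, using the standard deviation from the bleomycin group.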